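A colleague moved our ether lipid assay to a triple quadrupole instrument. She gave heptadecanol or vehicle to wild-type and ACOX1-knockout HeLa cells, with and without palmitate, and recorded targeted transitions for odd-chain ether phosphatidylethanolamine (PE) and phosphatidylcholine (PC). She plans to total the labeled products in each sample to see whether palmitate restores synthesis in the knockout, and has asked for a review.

That total would blur the rescue. Without peroxisomal beta-oxidation, cells given palmitate recover ether PE labeling almost fully, while ether PC stays flat. Wild-type ether PC meanwhile drops markedly, lowering her reference. Changing instruments removes neither effect.

She should normalize each class to its own standard and to protein, then subtract the matching heptadecanol-free control. Rescue is a rise in the knockout's PE(O-39:7), compared with both untreated and supplemented wild type. PC(O-37:4) belongs in a separate, secondary panel. Evidence covers only one dose and time, so she should inspect both classes.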